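Why should a dependable label miss a protein that is present? Surface proteins are often measured by attaching biotin to their exposed lysines. Mouse TMC1 reaches the cell surface but labels weakly, probably because its lysines lie against the membrane or are tied up in salt bridges. Close relatives can label well.

The lipid carrier ApoE presents a similar puzzle. Its secreted form can carry extra sialic acid sugars, which weaken detection by one blotting antibody, possibly by obstructing it, so secretion is underestimated. Each method depends on a small feature whose availability varies between samples.

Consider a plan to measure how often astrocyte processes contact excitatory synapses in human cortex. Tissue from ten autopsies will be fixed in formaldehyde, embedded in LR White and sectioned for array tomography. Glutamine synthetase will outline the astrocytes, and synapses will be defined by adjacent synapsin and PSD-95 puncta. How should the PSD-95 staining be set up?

Here, too, an object is counted only if one small feature remains recognisable, and success in fresher material cannot guarantee that. The PSD-95 epitope corresponds to TMC1's lysines. If it is unavailable, real synapses vanish from the analysis, and astrocyte contacts are scored against background specks. ApoE can be rescued by digesting its sugars, but postmortem masking or alteration of PSD-95 remains an untested idea, so the practical course is to vary the probe.

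Clone K28/43, the customary choice for mouse and surgical cortex, gives almost no specific labelling in autopsy cortex processed the same way. Its siblings K28/77, K28/74 and K28/37 do work, with K28/77 the first to try. Titrate them on serial 70 nm sections from several study donors, co-labelling with synapsin and an independent PSD-95 antibody. Rank them by synapses detected per unit volume and by the fraction of their puncta that are synaptic, then score astrocyte contacts in all ten donors with the best clone.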